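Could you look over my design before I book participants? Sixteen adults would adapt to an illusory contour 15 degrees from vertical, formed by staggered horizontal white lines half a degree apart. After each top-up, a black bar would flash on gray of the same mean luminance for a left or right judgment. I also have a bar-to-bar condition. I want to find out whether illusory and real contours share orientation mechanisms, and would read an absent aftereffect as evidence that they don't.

The most useful change is to test the bar among lines. Going from a lined adaptor to blank gray weakens the aftereffect even with luminance equated, so a null there would not establish separate mechanisms.

Draw continuous horizontal lines half a degree apart, as wide and bright as your inducers. Shift them a quarter of a degree so that they fall midway between the adaptor's line positions, and put the black bar on top. Keep your gray condition too.

Give each participant adapted and unadapted blocks on both backgrounds, in counterbalanced order. Fit the angle at which left and right answers are equally likely, and take adapted minus unadapted separately for each background. That removes any additive bias from the lines. Then test the difference between backgrounds directly within participants.

Expect more transfer among the lines, though much less than your bar-to-bar effect. Report both backgrounds, and if the bar shifts among lines, conclude that adaptation transfers even if the gray result is flat.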